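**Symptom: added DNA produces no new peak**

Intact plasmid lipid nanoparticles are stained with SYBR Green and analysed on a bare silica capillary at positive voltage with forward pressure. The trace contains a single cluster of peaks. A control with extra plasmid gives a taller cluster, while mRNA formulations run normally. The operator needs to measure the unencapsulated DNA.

**Likely cause:** Free plasmid is co-migrating with dye-stained particles. Conditions that resolve mRNA do not carry over to DNA, so a missing peak cannot establish encapsulation, and integrating the cluster exaggerates free DNA.

**Remedy:** Swap the NaOH rinse for a one-minute dynamic neutral coating rinse to suppress electroosmotic flow. Reverse the voltage to about −10 kV, with 0.6 psi pushing forward. Unencapsulated plasmid should now lead the particles by a clear margin.

**Check:** These settings are only lightly tested. Repeat the spiked control, look for proportional growth of the early peak, and tune the voltage-to-pressure ratio if overlap persists.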